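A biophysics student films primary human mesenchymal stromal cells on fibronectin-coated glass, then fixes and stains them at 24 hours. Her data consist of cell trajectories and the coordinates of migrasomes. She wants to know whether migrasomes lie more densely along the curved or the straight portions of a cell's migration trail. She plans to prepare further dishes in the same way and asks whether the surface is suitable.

A retraction fibre forms when a cell margin withdraws from a point that remains attached. This happens both behind a travelling cell and around a stationary one. The total migrasome count is therefore N = T + S, where T comes from travel and S from retraction in place.

If the goal were to maximise N, choosing a surface for migration would neglect S. That is when poly-L-lysine can be preferable, probably because it holds fibres more securely.

Her question concerns positions along trails, so every eligible migrasome belongs to T, and S is zero in her analysis. It follows that she needs a surface that supports travel and should continue with fibronectin.

She should keep the coating density and fixation time unchanged, seed sparsely, and define a curvature threshold before counting. For each cell, the density on bends is the number of migrasomes on curved segments divided by their combined length. She can calculate the straight-segment density likewise, then compare the paired values across independent experiments.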